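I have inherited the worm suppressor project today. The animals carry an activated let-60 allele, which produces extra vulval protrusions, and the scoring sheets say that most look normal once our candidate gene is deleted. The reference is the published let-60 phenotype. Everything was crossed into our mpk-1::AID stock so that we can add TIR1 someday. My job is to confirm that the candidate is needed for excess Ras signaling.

Writing out the full genotype, I count three changes, and one is a tag on the kinase downstream of Ras. Even without TIR1, a degron can cut abundance something like tenfold. Our stock looks fine, but it might have enough MPK-1 for a normal vulva and too little for extra ones. Sharing that stock across the crosses would not remove such an effect.

I need two strains first: tagged let-60 with the candidate intact, and the untagged double mutant. Then I will complete the set of wild type, singles and double in both backgrounds, scoring independent populations. For each background, I will subtract the fraction of normal animals in the let-60 single mutant from that in the double.

I also need a blot of stage-matched tagged and untagged larvae. The antibody must recognize total MPK-1, because anti-AID would miss my reference.

If the tagged single is already rescued, the tag is a suppressor. If the untagged double is rescued, the candidate earns credit. If rescue takes both, I will report a joint effect. This tag may well be harmless, and matching protein levels and phenotypes would settle that.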